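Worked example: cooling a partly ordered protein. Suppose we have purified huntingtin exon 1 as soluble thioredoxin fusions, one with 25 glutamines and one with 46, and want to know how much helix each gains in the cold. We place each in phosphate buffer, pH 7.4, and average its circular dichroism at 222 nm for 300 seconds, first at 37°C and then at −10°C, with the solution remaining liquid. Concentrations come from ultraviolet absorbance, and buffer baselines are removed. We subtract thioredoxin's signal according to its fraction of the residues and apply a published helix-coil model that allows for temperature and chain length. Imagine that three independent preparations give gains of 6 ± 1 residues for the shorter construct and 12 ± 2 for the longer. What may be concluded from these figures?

Consider what the molecule experiences. At 37°C, its exon 1 segment flickers between disordered and short helical states. On cooling, helices lengthen far faster than the cuvette equilibrates, so the five-minute reading samples a settled population. The liquid remains unfrozen, sparing it ice surfaces and concentrated salts, and thioredoxin is stable enough to stay folded.

During the waits, the longer chain could meet others and aggregate. To mimic six extra helical residues, however, a substantial fraction would have to convert within minutes. That is unlikely for dilute, soluble thioredoxin fusions, and recovery of the signal on rewarming would readily confirm this.

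The chain can also adopt states that the model omits. Cold favours polyproline II structure, but this makes the 222 nm signal more positive, opposing the helix signal. The proline-rich region and thioredoxin are also common to both constructs, so errors from them largely cancel when residue counts are compared. To explain the difference, the 21 additional glutamines would need to produce a nonhelical signal equal to roughly six helical residues. Ordinary coil baseline changes are much too small and are already allowed for, while extensive new beta structure is improbable in a soluble monomer.

The figures therefore support the conclusion that both constructs gain helix on cooling, and that the 46-glutamine form gains about twice as much, an excess of roughly 6 ± 2 residues. These are model-based population averages. They fit helix extending further into the longer glutamine tract, but do not locate it or establish a link with toxicity.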